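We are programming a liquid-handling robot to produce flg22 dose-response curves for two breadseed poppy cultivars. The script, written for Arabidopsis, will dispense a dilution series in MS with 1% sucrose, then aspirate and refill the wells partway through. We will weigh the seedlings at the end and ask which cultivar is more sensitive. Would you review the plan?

Reusing the Arabidopsis script is the normal choice, but it could give you two flat or erratic curves from responsive plants. Most poppy cultivars show no clear inhibition in refreshed sucrose medium, however well Arabidopsis responds.

Delete the refill step and make the diluent sucrose-free MS with vitamins. Nobody has established which edit matters, so apply both.

Start with seedlings grown for 2–5 days on solid MS with vitamins and 1% sucrose, under 16-hour days at 23–25 °C. Dispense 500 µL per well into 24-well plates, allow at least eight seedlings per cultivar and dose, and weigh after 5–7 days. Normalize each cultivar to its own water wells and repeat independently.

Include 5 µM flg22, where responsive poppy reliably ends up about a quarter lighter. That expectation does not cover your other doses, so check that the series resolves a curve before fitting it. If either cultivar stays flat, test its roots for reactive oxygen with Amplex Red and verified peptide.

Compare sensitivity only with data from the edited script.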